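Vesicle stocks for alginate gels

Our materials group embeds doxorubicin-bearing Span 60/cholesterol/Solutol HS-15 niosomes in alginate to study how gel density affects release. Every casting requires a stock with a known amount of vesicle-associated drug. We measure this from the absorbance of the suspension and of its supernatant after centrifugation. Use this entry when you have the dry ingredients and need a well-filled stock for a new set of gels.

Load the niosomes at room temperature in pH 9 Tris before they meet the alginate. Although phospholipid liposomes are commonly loaded at 60 °C in neutral buffer, both choices reduce the cargo in this formulation.

1. Prepare a film containing 55 mol% Span 60, 35 mol% cholesterol and 10 mol% Solutol. More cholesterol tends to reduce uptake somewhat.
2. Hydrate with 120 mM ammonium sulfate to supply the gradient. A stronger solution can enlarge vesicles without filling them better.
3. Sonicate and extrude now, since doing so later can release drug.
4. When ready to load, change the outside solution to 0.1 M Tris, pH 9.0, even if it is already PBS. Expect about a twofold gain over PBS. The likely cause is a larger uncharged drug fraction, although an effect of Tris itself has not been excluded.
5. Combine vesicles and doxorubicin (1 mg/mL in saline) at 9:1 by volume. Begin near 1 mg of drug per 10 mg of membrane, and adjust if needed.
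6. Put the tube in a dark cupboard for about an hour, without stirring. Keep it out of the water bath, because drug enters readily unheated and warmth appears to let the gradient escape. Sample at 15, 30 and 60 minutes in case loading peaks early.
7. Set aside some whole suspension and quickly pellet the rest at 4 °C. Make equal dilutions of suspension and supernatant in 1:1 isopropanol and Tris, and measure at 482 nm with matched standards. Record 100 × (1 − supernatant concentration/total concentration) as percent entrapment.
8. Include vesicles hydrated in Tris, which can capture around a third of the drug with no gradient. Spin a drug-only tube and compare initial and final totals to detect precipitation or breakdown in alkali.
9. Remove unentrapped drug before casting, or it will resemble an early burst of release.

These settings have limited backing. Recheck temperature and buffer on split samples whenever the surfactant or cargo changes.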